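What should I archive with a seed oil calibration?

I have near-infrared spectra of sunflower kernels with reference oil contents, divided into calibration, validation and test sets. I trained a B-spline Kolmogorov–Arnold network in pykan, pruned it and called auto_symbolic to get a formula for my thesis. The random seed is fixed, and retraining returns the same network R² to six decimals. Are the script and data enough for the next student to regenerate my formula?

Best answer: Formulas like yours arise by choosing and fitting an elementary function for each edge, which can apparently magnify rounding differences. Identical reruns may therefore give near copies or useless equations, however steady the network's score. Archive the formula itself.

Try about ten seeds, rerunning at least three, including yours and the worst, about six times each. On validation spectra, calculate fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from equation predictions e and network predictions n. Report its spread within and between seeds, alongside accuracy. Alternatively, train with Chebyshev edges, which need no conversion.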